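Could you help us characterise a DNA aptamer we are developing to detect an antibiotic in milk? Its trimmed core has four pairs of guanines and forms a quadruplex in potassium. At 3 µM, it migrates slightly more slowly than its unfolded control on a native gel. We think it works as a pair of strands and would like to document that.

Loop topology can slow a single-stranded, two-tetrad quadruplex until it runs among multimers, so pairing needs other evidence.

Start with slow melting and cooling near 3 µM, where hysteresis suggests association. Next, examine imino NMR shifts. Expect several above 12.0 ppm for a monomer and most below 11.7 ppm for multimers. Overnight survival in D2O also supports multimers. NMR concentrations can create dimers your assay barely contains, so lower DNA and potassium tenfold, separately, watching for monomer peaks to gain proportionally. These criteria come from thymidine loops, so confirm your fold by two-dimensional NMR.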